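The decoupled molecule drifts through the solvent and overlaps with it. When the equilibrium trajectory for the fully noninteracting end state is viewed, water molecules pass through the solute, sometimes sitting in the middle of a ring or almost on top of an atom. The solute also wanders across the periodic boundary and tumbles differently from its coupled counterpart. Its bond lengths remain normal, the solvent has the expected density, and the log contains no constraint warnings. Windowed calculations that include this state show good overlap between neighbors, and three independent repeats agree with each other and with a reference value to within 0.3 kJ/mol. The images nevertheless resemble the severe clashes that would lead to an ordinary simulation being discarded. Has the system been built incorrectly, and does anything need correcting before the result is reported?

Nothing you describe suggests a building error, and nothing needs correcting. This is how a fully decoupled state should look. The solute has no electrostatic or Lennard-Jones interactions with the water, so a water molecule can sit inside a ring or on top of an atom at no energy cost. A persistent cavity would be the worrying sight, since it would mean that some interaction had been left on.

The drifting and altered tumbling have the same cause, as the molecule is effectively in the gas phase, and crossing the periodic boundary is harmless. Its bonded terms remain active, which is why the bond lengths stay normal. Such clashes would produce enormous forces in an ordinary simulation, but here they produce none, and soft-core potentials keep them finite in the neighboring windows.

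Good overlap between windows, together with three repeats matching each other and the reference within 0.3 kJ/mol, is the evidence that matters. Keep the overlapping frames in the analysis, because they belong to the ensemble and removing them would bias it. Report the mean and its uncertainty across repeats, along with the lambda schedule and soft-core settings. If you need a figure, make the molecule whole, center it and draw it semitransparent, with a caption saying that it is noninteracting.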